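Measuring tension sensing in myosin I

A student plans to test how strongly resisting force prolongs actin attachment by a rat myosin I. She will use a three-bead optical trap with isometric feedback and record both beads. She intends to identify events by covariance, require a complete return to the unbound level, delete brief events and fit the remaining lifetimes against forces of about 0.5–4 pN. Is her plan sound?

The plan needs one more check, placed before anything is deleted. With human β-cardiac heavy meromyosin under feedback, covariance can rise for a few milliseconds during an apparent attachment, far enough to satisfy even her strict criterion. If the motor is still bound, one attachment becomes several shorter ones, and the earlier pieces get baselines measured under load. This can distort the fitted force dependence.

The observation was made in passing on one instrument and remains unexplained. For myosin I it is a risk, which she can assess with the following practical but unproven procedure.

1. Compute covariance with an 8–15 ms window and fit two Gaussians to 30 s of values. Select complete unbound–bound–unbound passages, placing their boundaries at the threshold that best divides the two populations.
2. Plot motor-bead force from gaps shorter than two windows on top of clear detachments at like loads. Look for force that is still held when the clear detachments have relaxed. Nearby unbound stretches supply the baseline tolerance. This is the decisive comparison, although it tells nothing near zero load.
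3. Where force is held in this way, merge across gaps that are shorter than two windows and never reach baseline. Her motor and feedback speed may need another limit, chosen from her own relaxation and rebinding times, since bridging true rebindings lengthens lifetimes artificially.
4. Now remove events shorter than two windows, or 16–30 ms. Removing them earlier would throw away pieces of long attachments.
5. Average force between 2 ms after binding and 2 ms before the final release. Subtract the baseline 4 ms after release, verifying that her instrument has relaxed by that time.
6. Fit the rates from both merged and original events, and record what fraction was merged.

Her original plan stands if there are no short gaps, if they relax like true detachments or if the fits scarcely differ. Where force holds, she should adopt the merged events. If the gaps end too soon to judge, she should present both fits or record again with faster feedback.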